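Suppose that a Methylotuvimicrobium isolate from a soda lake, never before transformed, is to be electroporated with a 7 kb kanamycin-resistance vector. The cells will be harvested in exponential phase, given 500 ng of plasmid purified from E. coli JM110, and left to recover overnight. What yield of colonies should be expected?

The DNA is made in one species and must survive in another. A plasmid carries the methylation pattern of its last host, and that pattern can decide its fate, probably because recipients cut DNA that is wrongly marked. Some attack methylated sites, and others attack bare ones.

JM110 supplies neither Dam nor Dcm methylation. Nobody knows what this isolate accepts, so no yield can be predicted, and empty plates could get a usable organism dismissed as untransformable.

Its relative M. alcaliphilum gives grounds for suspicion. That species needs plasmid prepared in Dam⁺ Dcm⁺ E. coli, and DNA lacking Dcm or both marks can give no colonies at all. The preference doesn't hold throughout the genus, however. Raise the dose and pulse 1 µg each of the same vector from TOP10 (both marks), BL21 (Dam only) and JM110, beside a no-DNA control. Repeat about three times, and adopt whichever source gives the most PCR-confirmed transformants.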